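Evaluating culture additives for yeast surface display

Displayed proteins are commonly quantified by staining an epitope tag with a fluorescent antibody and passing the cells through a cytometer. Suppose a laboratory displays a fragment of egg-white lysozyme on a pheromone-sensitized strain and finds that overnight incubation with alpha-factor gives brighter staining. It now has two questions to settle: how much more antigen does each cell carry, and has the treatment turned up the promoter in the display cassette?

These questions require different calculations. For antigen per cell, subtract the signal of identically treated and stained nondisplaying yeast, then divide treated by untreated fluorescence. Keep this raw ratio, because the additional protein is real.

The same ratio cannot establish promoter regulation. Pheromone can roughly triple displayed protein on sensitized cells even when the promoter is constitutive. Like true induction, this general increase strengthens with dose and disappears without Ste12. Preventing arrest by deleting FAR1 does not remove it.

To assess the promoter, display the same fragment from the PGK1 and TDH3 promoters at the same locus, and treat all strains together. Gate generously enough to include shmoos. Divide each background-subtracted signal by linear side scatter, which tracks size and morphology, and form the treated/untreated ratio again. Trust this adjustment only if the constitutive strains come out near one. As a check, divide the test strain's raw ratio by theirs, carrying both uncertainties.

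A corrected value near one indicates more antigen without detectable specific regulation. A clearly different value warrants an mRNA measurement.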